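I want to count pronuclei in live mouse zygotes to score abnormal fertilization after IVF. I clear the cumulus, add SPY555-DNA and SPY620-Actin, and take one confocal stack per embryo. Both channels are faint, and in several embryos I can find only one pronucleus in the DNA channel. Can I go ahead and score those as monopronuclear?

You could be scoring a missed pronucleus as an absent one. Your zygotes still have their zona pellucida, and removing it before staining is reported to strengthen labeling greatly, small as these dyes are. Try that before adding dye or light, since either can disturb division.

Watch a few zygotes in acid Tyrode's, retrieve them the moment the zona dissolves, and rinse gently through several KSOM drops. Stain for 1.5 hours in 500 µL KSOM with SPY555-DNA at 1:1,000 and SPY620-Actin at 1:2,000, without oil, at 37°C in humidified 5% CO₂. Wash into medium with each dye at 1:1,500, mount in it, and then add mineral oil.

Choose your exposure afresh on these embryos, because the old one may saturate. Check your counts against transmitted light too.

The advice rests on one laboratory's qualitative observation, so stain some intact siblings alongside and compare background-subtracted intensities at identical, unsaturated settings. Follow cleavage in unstained embryos with and without the zona to distinguish acid damage from harm done by staining and imaging.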